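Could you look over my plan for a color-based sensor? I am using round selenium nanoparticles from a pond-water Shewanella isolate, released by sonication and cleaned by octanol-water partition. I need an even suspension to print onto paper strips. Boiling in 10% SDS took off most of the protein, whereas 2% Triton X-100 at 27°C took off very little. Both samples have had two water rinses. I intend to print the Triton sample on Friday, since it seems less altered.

Choosing by protein retention could send the more aggregated sample to your printer. Triton spares more of the lipid-rich coating than boiling SDS but can clump particles more. Nor is SDS dependable: for unknown reasons, the same strain can show steady size or progressive growth as coating leaves.

Experience differs across labs, so test both samples beside an untreated portion before Friday. Assay particle-bound lipid, protein and carbohydrate, and independently measure diameter, polydispersity and zeta potential in water. Inspect several electron microscopy fields, and print only a sample that remains dispersed.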